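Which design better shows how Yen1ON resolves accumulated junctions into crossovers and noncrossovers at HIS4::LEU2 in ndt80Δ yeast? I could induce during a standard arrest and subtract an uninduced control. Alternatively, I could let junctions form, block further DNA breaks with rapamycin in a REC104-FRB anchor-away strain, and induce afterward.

**Best answer:** Your products will come from a pool that fresh breaks keep feeding throughout a standard arrest. Those breaks make Yen1ON's output crossover-heavy; without them, it is about evenly split. Subtraction removes background noncrossovers but leaves this skew.

Unless an uninduced time course shows flat products and near-background breaks, take your second option. Add rapamycin once most cells are fully synapsed, and induce an hour later. Run DMSO alongside, give both conditions uninduced controls, and verify a plateau with rapamycin alone. Base your claim about accumulated junctions on the products gained after shutdown.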